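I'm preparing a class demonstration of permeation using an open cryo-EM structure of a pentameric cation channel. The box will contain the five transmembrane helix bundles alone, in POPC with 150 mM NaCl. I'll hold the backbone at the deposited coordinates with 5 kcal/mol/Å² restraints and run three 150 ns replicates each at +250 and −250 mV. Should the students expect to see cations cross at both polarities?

A field that strong might distort a free protein, but your restraints will prevent it.

Fixing an experimental structure does raise another question, which is whether an obstruction ahead of the pore gets fixed with it. In a whole receptor, a compact extracellular domain can leave the lateral entrances too narrow. Restraints stop them widening, and inward current comes out far too low.

Your model contains only the transmembrane helices, so those entrances do not exist. Both mouths of the pore face bulk solution, and there is no extracellular domain to relax.

Expect crossings at both polarities, probably more than the intact receptor would allow, since this kind of construct overestimates conductance. That suits a demonstration. Run it as planned, and have the students calculate current as net charge transferred divided by time.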